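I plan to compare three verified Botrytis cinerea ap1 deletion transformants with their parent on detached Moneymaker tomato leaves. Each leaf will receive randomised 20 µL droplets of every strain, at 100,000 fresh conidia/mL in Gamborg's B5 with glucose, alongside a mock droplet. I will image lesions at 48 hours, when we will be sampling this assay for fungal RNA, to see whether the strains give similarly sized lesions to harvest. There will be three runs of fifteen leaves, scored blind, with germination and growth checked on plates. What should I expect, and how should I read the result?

My best guess is that the deletion strains will give lesions close to the parent's in size. Ap1 regulates the response to oxidative stress, so smaller lesions are conceivable, but Botrytis has overlapping antioxidant defences and benefits from host cell death. A glucose-fed inoculum of 2,000 conidia per droplet should also help it establish. I hold that expectation with moderate confidence.

The transformants have been through protoplasting and selection, which the parent has not, so any one of them could carry an unrelated defect. Agreement among three would make that an unlikely explanation, and my plates should expose poor germination or slow growth. Leaf age and susceptibility could easily outweigh a strain effect, but every leaf carries every strain in randomised positions. The mock covers injury from the medium, and blind scoring limits my influence on where lesion edges are drawn.

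Timing deserves more thought. At 48 hours, lesions may only just be spreading beyond the droplet, so its footprint could make strains look alike even if they later expand at different rates. That would matter if I were claiming equal virulence. I only need to know whether the lesions are comparable when I harvest RNA, and a later image would not answer that. Equal area also need not mean equal fungal biomass, so I will be matching visible disease only.

I will go ahead as planned and read the within-leaf differences from the parent, with their confidence intervals, across the three runs. Small differences with narrow intervals will support harvesting at 48 hours, while wide intervals will leave the question open. One outlying transformant will suggest a defect peculiar to that strain. If all three are consistently smaller, expression differences at that harvest could partly reflect infection stage.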